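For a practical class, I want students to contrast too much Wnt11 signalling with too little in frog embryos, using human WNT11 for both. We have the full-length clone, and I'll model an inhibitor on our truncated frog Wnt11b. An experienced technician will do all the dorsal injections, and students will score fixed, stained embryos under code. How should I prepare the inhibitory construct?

Uneven injection usually tops the list of classroom worries, but your technician removes that one.

Modelling one truncated protein on another is the uncertain step. Where a chain can usefully be cut depends on the individual protein, and a near miss may leave little product, probably through instability. Human WNT11 stopped at the frog position, residue 283, is such a case. Your students would see a weak effect and might conclude that embryos hardly mind losing the signal.

Keeping the conserved cysteine and a native terminus doesn't ensure that the best frog endpoint is the best human one. The same 12-residue shortening that weakens the frog inhibitor strengthens its human counterpart. Before term, therefore, build clean stops after 271 and 283, with another nearby if you can. Give siblings equal mRNA doses, including full-length WNT11 and your frog inhibitor. Compare loading-corrected bands for the human proteins using a shared epitope, then sort pitx2c patterns into left, right, bilateral and absent. Give the class the abundant truncation that most increases absence, probably 271, to set against the mainly bilateral pattern from full-length ligand.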